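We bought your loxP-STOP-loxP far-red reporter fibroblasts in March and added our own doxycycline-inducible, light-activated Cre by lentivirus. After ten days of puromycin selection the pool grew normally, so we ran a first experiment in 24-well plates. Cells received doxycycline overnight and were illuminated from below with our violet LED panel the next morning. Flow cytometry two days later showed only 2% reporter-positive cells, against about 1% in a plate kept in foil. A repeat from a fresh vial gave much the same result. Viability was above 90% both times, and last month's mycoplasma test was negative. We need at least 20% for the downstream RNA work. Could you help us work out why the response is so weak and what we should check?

The likeliest problem is too little light at the right wavelength, followed by weak Cre induction. Puromycin resistance doesn't guarantee inducible expression. One plate with these checks should separate the causes:

1. Check that the panel suits your construct. PhoCl needs about 405 nm, whereas Magnets and CRY2 systems work best at 450 to 470 nm. Measure power through the plate, then try 1, 5 and 15 minutes at around 5 to 10 mW/cm² for PhoCl, or several hours of pulses at 1 to 2 mW/cm² for blue systems. Use fresh phenol red-free medium and watch for heating.
2. Give fresh doxycycline at 0.1, 0.5 and 1 µg/mL for 24 to 48 hours, then stain for Cre or its tag. Confirm that rtTA is present, as some vectors need it supplied separately. If few cells express, sort or re-transduce.
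3. Deliver constitutive Cre with a GFP marker. Strong switching among GFP-positive cells validates the reporter and cytometer settings. If it fails, send us the lot number and flow plots.
4. Read at days two and five, since the reporter needs time to accumulate.

If your Cre is ERT2-caged, 1 µM 4-hydroxytamoxifen overnight is a useful shortcut, because good switching points to illumination or poor release. If light and expression check out, see whether your Cre has PhoCl and ERT2 on both ends, a layout that can photoconvert without recombining. In that case, try full-length Cre-PhoCl-ERT2-ERT2, which needs only one cleavage. Keep doxycycline low to limit leak, and confirm that both ERT2 repeats survive lentiviral delivery.

Should you plateau below 20%, sort positive cells for the RNA work, and include a light-only control.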